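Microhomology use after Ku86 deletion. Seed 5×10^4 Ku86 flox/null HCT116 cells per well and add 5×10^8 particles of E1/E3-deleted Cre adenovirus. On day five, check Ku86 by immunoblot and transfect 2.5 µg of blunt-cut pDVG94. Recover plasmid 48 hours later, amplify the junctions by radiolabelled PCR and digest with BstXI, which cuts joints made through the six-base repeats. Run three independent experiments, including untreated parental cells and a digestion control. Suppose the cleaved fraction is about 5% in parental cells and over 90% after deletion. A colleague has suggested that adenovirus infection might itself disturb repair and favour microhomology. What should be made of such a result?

The colleague has a real mechanism in mind, so I want to see how far it could go. Adenovirus can disable classical end joining, notably when E4orf6 and E1B-55K together trigger degradation of ligase IV. This vector lacks E1, however, so that complex cannot form. It retains E4, whose products can interfere with DNA-PK, but E4 is weakly expressed without E1A.

The dose is high, at 10,000 particles per cell, and untreated parental cells don't control for it, so I can't exclude a small viral contribution. Yet moving from 5% to over 90% would require classical joining to be almost completely displaced, five days after exposure to a nonreplicating vector. Leaky E4 expression is unlikely to do that. Losing Ku readily would, because unprotected ends are resected, exposing the six-base repeats.

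I also note that BstXI reports a proportion of recovered junctions, so the fraction could rise without any increase in the absolute number of microhomology joins.

Provided the blot confirms depletion, I would read this as Ku86 loss switching joining overwhelmingly to the microhomology route. Giving parental cells the same Cre virus dose would answer the colleague directly, and I expect them to stay near 5%.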